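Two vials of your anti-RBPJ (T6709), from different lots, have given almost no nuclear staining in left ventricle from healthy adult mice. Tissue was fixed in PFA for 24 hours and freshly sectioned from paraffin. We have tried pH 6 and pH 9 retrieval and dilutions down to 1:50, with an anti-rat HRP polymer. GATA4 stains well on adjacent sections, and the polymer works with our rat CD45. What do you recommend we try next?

We suggest switching to a total-RBPJ antibody, such as rabbit monoclonal D10A4, with an anti-rabbit polymer. T6709 staining appears to track Notch activation, which is low in healthy adult ventricle, so nuclei can look blank despite containing RBPJ. A third vial or amplification is unlikely to help.

T6709 may not behave this way everywhere, so check both clones on adjacent sections. Start D10A4 at 1:300 overnight at 4°C after pH 9 retrieval. Include similarly fixed Notch-active tissue for each clone, ideally infarcted or pressure-overloaded heart, or otherwise mouse embryo. If D10A4 stains healthy ventricle and T6709 stains only the control, low Notch activity is the likely explanation. If only D10A4 stains the control, please send us both lot numbers.

Should both clones stain the control but miss healthy heart, try frozen sections fixed for ten minutes in 4% PFA, and blot ventricular nuclear extract before concluding that RBPJ is absent.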